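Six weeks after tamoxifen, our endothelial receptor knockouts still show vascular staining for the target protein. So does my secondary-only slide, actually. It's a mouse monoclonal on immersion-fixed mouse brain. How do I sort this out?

Your anti-mouse secondary is almost certainly detecting endogenous IgG in the unperfused vessels, so these slides can't tell you whether the knockout worked.

Check a section with neither antibody. If it's blank, IgG is the likely culprit. Signal there suggests red cell autofluorescence or, with DAB, endogenous peroxidase, which 0.3% hydrogen peroxide for 30 minutes should quench.

- For existing tissue, use a rabbit primary with a mouse-adsorbed secondary, or directly label your monoclonal.
- To keep your current antibodies, block first with unconjugated anti-mouse Fab fragments, around 0.1 mg/mL for two hours.
- For future animals, perfuse with PBS, then 4% paraformaldehyde.

Once the secondary-only slide is clean, compare knockouts with Cre-negative littermates. If staining persists, check recombination in sorted endothelium and whether the epitope survives the deletion.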